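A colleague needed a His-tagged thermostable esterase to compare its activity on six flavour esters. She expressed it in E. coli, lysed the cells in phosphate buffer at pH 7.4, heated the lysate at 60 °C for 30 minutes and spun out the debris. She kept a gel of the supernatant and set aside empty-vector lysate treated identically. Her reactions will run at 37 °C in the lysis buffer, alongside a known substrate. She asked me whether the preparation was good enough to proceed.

A gel of a heated, clarified lysate shows what is soluble in the buffer it was prepared in. That becomes a limitation when an enzyme is enriched near neutrality and then assayed in acid, because protein that survived the heat can largely precipitate when the pH falls. Accepted substrates may then look inactive. The evidence is thin, but for an acidic assay it would be a reason to consider unheated metal-affinity purification, with elution at pH 7.4 and acidification only during reaction assembly.

Her reactions, however, use the lysis buffer. The enzyme was heated and clarified at pH 7.4 and will work at pH 7.4, so it never meets that shift. Heat enrichment is a reasonable choice, and I see no need to purify it again.

She should go ahead with the supernatant, using the usual small pilot to confirm that it stays soluble and turns over the known substrate. She can then give each ester the same amount of enzyme, subtract the empty-vector background and compare the rates.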